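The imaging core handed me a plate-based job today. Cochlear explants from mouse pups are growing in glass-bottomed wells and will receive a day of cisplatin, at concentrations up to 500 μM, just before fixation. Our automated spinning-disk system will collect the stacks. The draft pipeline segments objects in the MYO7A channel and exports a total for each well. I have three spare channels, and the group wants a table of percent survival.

Above all, I must change what defines an object. I will detect bundles or cuticular plates with phalloidin and accept those above an intact, DAPI-stained nucleus in the hair cell layer. MYO7A becomes a measurement that cannot exclude anything.

At our top concentration, that protein can fade almost to background in preserved cells, likely because its synthesis is blocked. The draft would call those wells empty.

I will check the segmentation by eye and reserve wells for a 24-hour washout, where brightness should largely recover with no change in object number.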